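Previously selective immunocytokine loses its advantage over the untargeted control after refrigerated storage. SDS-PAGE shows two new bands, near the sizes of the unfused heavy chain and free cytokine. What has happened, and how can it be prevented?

The cytokine has most likely been clipped off at or near the linker, usually by a trace host cell protease. Released cytokine is untargeted, and the bare antibody competes with the remaining fusion for antigen, so selectivity collapses. Microbial contamination is the next candidate, followed by chemical hydrolysis, particularly at Asp-Pro bonds in acidic buffer.

Run reduced, deglycosylated LC-MS to confirm the fragments and locate the cut. Meanwhile, incubate sterile-filtered intact material at 37 °C for three to seven days, with and without protease inhibitors plus EDTA. Protection points to a protease, while pH-dependent cleavage despite inhibitors suggests chemistry. Culture a little of the stored stock to check for contamination.

To prevent it, I'd work in this order:

1. Sterile-filter fresh material and store single-use aliquots at −80 °C. A good starting buffer is 20 mM histidine, pH 6, with 8% sucrose and 0.02% polysorbate 80.
2. Harvest at high viability and purify promptly, neutralizing the Protein A eluate immediately because low pH activates some proteases.
3. Add ion exchange after Protein A to clear residual proteases.
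4. If clipping persists, remove the susceptible site, shorten the linker or trim the cytokine's flexible terminus. For C-terminal heavy chain fusions, delete the antibody's terminal lysine.

Replace the damaged lot, since partly clipped molecules are hard to separate, and check the untargeted control on a gel before comparing again.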